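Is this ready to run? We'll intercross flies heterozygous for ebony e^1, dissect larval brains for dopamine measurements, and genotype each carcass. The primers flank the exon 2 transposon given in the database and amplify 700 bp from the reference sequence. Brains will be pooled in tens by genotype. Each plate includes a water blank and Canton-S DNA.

Not yet. Your controls show what normal DNA does, while the mutant pattern is only predicted from a database. Stocks sometimes have the advertised phenotype without the advertised structure, and then a clean gel with perfect controls can still give false calls.

If your mutant chromosome also yields 700 bp, every carcass will read as wild type, and about three quarters of those calls will be wrong. Once the brains are pooled, you can't sort them again.

That is a real possibility with e^1, whose annotated insertion site gives a roughly normal product in some stocks. The explanation isn't known, and results vary among labs, so amplify from your own dark homozygous adults before crossing. If you get about 700 bp, abandon this assay.

The simplest replacement is e^11, with a confirmed deletion of roughly 500 bp. Find its ends in your stock and set primers outside them, aiming for 900 bp in wild type and about 400 bp in mutants. Include a known heterozygous carcass to confirm that both amplify. Don't vet the stock by quantitative RT-PCR, since its mRNA can be raised although Ebony protein is undetectable.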